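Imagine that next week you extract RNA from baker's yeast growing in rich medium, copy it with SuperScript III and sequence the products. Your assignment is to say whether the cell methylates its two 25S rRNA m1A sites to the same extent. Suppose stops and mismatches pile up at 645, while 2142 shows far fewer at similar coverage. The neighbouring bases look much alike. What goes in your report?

If you wrote that 2142 is less methylated, you have reported a difference that isn't there. These sites are equally methylated, and this enzyme's readout underestimates 2142, similar neighbours notwithstanding. Probably it more often slips past that m1A and puts in the correct T.

So take the reads that get as far as each site, and work out what fraction stop or miscopy there. Begin by reading that as "plausibly at least this much methylation". Then tell me that 2142 has the weaker signal, and save any claim about unequal methylation for an independent, site-specific measurement.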